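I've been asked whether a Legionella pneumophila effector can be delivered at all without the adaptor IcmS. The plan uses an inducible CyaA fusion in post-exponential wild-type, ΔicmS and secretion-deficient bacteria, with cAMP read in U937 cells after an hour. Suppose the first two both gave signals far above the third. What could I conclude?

Leakage from broken bacteria is the usual worry, but the secretion-deficient strain accounts for that. I also notice that one intervention may disable several things, inflating the importance of its intended target. An S6K1 inhibitor may do this, blocking catalysis while possibly depleting a form of the kinase with another job.

Here, ΔicmS cells degrade the exporter's coupling protein, DotL, on entering stationary phase, which lowers even adaptor-independent export. Measuring the degree of dependence would therefore require a late exponential harvest.

But that loss misleads only if I interpret a shortfall, and my question is whether any delivery remains. Losing DotL cannot create delivery. I'll use the post-exponential cultures as planned and, given that result, conclude that IcmS is not absolutely required.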